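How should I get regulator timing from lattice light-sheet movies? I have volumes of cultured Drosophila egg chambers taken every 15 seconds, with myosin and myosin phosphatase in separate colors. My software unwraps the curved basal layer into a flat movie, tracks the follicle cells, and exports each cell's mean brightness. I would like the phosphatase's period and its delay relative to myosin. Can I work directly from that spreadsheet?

Go back to the images, because you also need a small region where myosin accumulates. During a pulse, phosphatase concentrates there while its overall basal level barely changes. Your spreadsheet combines the brightening patch with its dimming surroundings, and better optics cannot undo that cancellation.

If a patch occupying fraction p of the cell draws protein evenly from the rest, an enclosing mask of fraction f retains p(1 − f)/[f(1 − p)] of the local amplitude. With p = 0.2 and f = 0.8, that is just one sixteenth.

1. Register each cell on its centroid and average the myosin channel over time.
2. Center a small square on the brightest medial patch, inside its half-maximum contour and clear of junctions. Ignore the phosphatase channel when placing it.
3. Hold the square fixed relative to the cell, since reselecting bright pixels can create correlations. If pulses travel, the region must follow them.
4. Extract both channels' means from the square and the complete basal outline. Correct bleaching and normalize each trace to its mean.
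5. Read the period from the local trace's first autocorrelation peak after zero lag.
6. Find the delay τ that maximizes corr[myosin(t), phosphatase(t + τ)]. Positive values mean phosphatase trails, and phase is 360° × delay/period. Expect roughly a one-minute lag in a six- to seven-minute cycle.
7. Repeat for the whole-cell traces. A local rhythm with a flat total suggests redistribution, whereas rhythm in both suggests net recruitment.

These placement rules are starting points. Vary the size in a few cells, choose the smallest giving a stable delay, and apply one rule throughout. Under redistribution, larger squares should lose amplitude and the surroundings should dim as the patch brightens. Finally, use an inert fluorophore to check contraction and focus artifacts, and antibody staining at different pulse stages to check that endogenous phosphatase behaves similarly.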